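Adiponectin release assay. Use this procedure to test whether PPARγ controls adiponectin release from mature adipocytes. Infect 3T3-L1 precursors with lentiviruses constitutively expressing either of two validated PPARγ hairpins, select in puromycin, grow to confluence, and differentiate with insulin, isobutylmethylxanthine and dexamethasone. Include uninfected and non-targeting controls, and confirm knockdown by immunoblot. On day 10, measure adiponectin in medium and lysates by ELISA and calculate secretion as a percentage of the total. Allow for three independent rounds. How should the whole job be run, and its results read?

Let's follow the timing. We remove PPARγ from precursors, then ask them to become adipocytes, but PPARγ is essential for that conversion and also drives adiponectin transcription. With effective hairpins, we should get mostly fibroblast-like cells containing little lipid or adiponectin, while both controls differentiate.

Can percent secreted rescue the comparison? It can correct for modest differences in production, but here we would be dividing values near background. Any measurable adiponectin would probably come disproportionately from cells that escaped knockdown. Agreement between hairpins and a convincing blot would not resolve this.

So this procedure will show blocked adipogenesis and cannot tell us about release from mature adipocytes. We should differentiate first, then induce doxycycline-controlled hairpins around day 8, or electroporate siRNA into mature cells. We keep both targeting sequences and a matched non-targeting control, and assay roughly 48 to 96 hours later, confirming knockdown, viability, retained lipid and perilipin. In each of three rounds, we wash, collect fresh medium for a few hours and calculate 100 × medium/(medium + lysate), using total amounts. Lower amounts with an unchanged percentage indicate reduced production. A changed percentage with both hairpins, in cells that remain adipocytes, supports an effect on release.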